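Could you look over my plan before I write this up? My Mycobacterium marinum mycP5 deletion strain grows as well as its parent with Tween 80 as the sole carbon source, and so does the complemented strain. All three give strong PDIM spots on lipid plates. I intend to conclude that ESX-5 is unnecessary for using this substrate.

Check the outer membrane first. Surviving without mycP5 favours leaky cells, which can still make PDIM, and a leak could hide an uptake defect. Plate triplicate lawns of the exact parent, mutant and complemented strain with discs holding 200 µg ampicillin plus 25 µg clavulanic acid, then compare inhibition areas. If both derivatives are clearly more sensitive than the parent, and complementation has restored PE_PGRS secretion, suspect a secondary envelope defect. Your equal growth curves would then not establish that ESX-5 is unnecessary in cells with an intact barrier.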